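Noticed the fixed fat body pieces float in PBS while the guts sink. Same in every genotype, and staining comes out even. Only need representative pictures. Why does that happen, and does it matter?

That's normal, and it doesn't matter for your pictures. Fat body is packed with lipid droplets, which are less dense than water, and formaldehyde fixation leaves that lipid in place. Gut is mostly protein and water with much less fat, so it sinks. The only real concern with floating tissue is poor contact with the solutions, and your even staining shows that isn't happening.

The main nuisance is losing pieces during washes. Remove liquid from beneath them with a fine tip while watching against a dark background, and leave a little behind so they don't dry onto the tube wall. If you find you're losing too many, keep the fat body attached to the inverted carcass through staining and pull it off on the slide, or move the pieces between solutions in a small mesh basket.

When mounting, spread the pieces in a small drop of medium so they don't drift to the edge, and use a tape spacer to avoid crushing the cells. Image the layer nearest the coverslip, because the droplets scatter light deeper in. Otherwise, carry on as you are.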